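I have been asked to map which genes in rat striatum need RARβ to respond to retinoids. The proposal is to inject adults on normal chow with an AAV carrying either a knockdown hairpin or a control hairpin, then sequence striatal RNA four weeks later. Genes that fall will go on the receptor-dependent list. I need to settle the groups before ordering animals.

I can't call the other genes independent. In mouse accumbens shell vessels, Stra6 staining largely survives RARγ deletion on chow, yet barely returns after a week's refeeding if deletion happens during vitamin A depletion. Rat transcripts may behave differently, so I need to see which ones diet lowers and restores. For those, I can deplete, establish knockdown, refeed, and compare refed minus depleted expression between hairpins. That will address induction within the refeeding window. My first order will be rats for the diet pilot.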